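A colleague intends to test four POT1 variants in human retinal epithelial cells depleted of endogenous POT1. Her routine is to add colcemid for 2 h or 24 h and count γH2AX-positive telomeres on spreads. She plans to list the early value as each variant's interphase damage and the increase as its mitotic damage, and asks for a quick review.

Add untreated interphase nuclei for every variant, because spreads cannot show when damage arose. In one human fibroblast line depleted of TRF2, introduced TRF2 Ser62 mutants give metaphase foci by 2 h while protecting interphase telomeres. Whether POT1 variants in epithelial cells share this behaviour is not established.

Count telomeric γH2AX in the nuclei against wild-type rescue, with unrescued cells as the positive control. Show both arrest times, since subtraction erases any early mitotic damage. Fill the interphase column from the nuclear counts.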